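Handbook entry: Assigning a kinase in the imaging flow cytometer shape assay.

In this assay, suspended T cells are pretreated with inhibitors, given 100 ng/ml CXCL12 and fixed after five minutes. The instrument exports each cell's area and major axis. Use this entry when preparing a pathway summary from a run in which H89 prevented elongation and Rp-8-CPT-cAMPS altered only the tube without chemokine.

1. Repeat with 100, 50 and 25 ng/ml CXCL12, keeping Rp-8-CPT-cAMPS at 200 µM for 30 minutes. This step matters most, because cAMP can outcompete the antagonist under strong stimulation, making H89's effect look nonspecific. Vehicle tubes must still respond clearly.

2. Give every pretreatment a chemokine-free partner tube, since inhibiting PKA itself rounds cells. Calculate roundness as 4 × area/(π × major axis²) and compare the changes within pairs.

3. Follow live cells with cAMP and PKA biosensors every ten seconds, because fixed samples miss brief signals. Although its receptor couples to Gi, CXCL12 rapidly elevates cAMP in CEM cells, at least partly via calcium. The evidence comes largely from that line, so check yours.

4. Test cell-permeant Ht31 (20 µM, one hour) and its inactive control at the full dose. It displaces anchored type II PKA without competing with cAMP.

5. Credit PKA if its activation precedes elongation, the antagonist works with less chemokine, and Ht31 agrees. Record both doses, and mark incomplete cases as unresolved.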